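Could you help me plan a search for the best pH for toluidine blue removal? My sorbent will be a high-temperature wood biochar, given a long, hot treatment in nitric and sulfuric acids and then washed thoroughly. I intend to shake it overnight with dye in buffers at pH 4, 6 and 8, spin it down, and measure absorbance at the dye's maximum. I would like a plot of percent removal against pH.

Before plotting anything, establish at each pH that a lower absorbance means less dye. Biochar oxidized this hard can red-shift toluidine blue by something like 35 nm, so that a reading at the old maximum overstates removal. It can also brown the buffer after thorough washing, which understates removal. The color likely comes from degradation of the char's surface. The shift might arise from dye binding to released matter, or from leached ions or a pH change altering the dye's form. Blank subtraction deals with the color and leaves the shift untouched.

1. In each of your three buffers, shake the biochar overnight without dye, at the dose you will use in the tests. Run the normal dye tubes beside these.

2. Centrifuge, collect the liquids without disturbing the pellets, and verify that they are still at pH 4, 6 and 8.

3. Divide each dye-free liquid in two. Add a known concentration of toluidine blue to one half, using a small volume of stock, and save the other half as its blank.

4. Scan the full visible spectrum of both halves and of the test supernatant. Subtract the blank from the two that contain dye.

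5. Lay those curves over one for dye in fresh buffer of the same pH. Accept the condition only if all measurable bands coincide in position and shape and the added dye returns the right concentration. The spiked half contains no sorbent particles, so a shortfall there reveals interference.

6. For accepted conditions, calculate removal as 100 × (ci − cf)/ci, where ci is the starting concentration and cf is the final one after blank correction.

Do this before you consider remaking the sorbent, since it costs only a few tubes. Where a condition fails, chromatography validated by spike recovery may give you the uptake. Meanwhile, plot only the accepted points, and do not name an overall best pH while any of the three lacks a valid value.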